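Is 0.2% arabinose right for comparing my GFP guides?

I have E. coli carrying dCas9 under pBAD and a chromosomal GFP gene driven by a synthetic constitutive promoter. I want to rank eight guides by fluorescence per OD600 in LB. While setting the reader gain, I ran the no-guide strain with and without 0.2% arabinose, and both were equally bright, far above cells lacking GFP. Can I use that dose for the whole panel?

Yes, induce as planned. That dose causes trouble when the target is sensitive to catabolite repression, as the carbon-utilization gene gusA is. The sugar itself can then lower the signal and make poor guides look good, so you would begin without arabinose and rely on leaky dCas9 expression. Your promoter is constitutive, and your no-guide cells stay just as bright in arabinose, so your measuring range is intact. Give every culture 0.2%, subtract the background of cells lacking GFP, and divide the control's fluorescence per OD600 by each guide's value.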